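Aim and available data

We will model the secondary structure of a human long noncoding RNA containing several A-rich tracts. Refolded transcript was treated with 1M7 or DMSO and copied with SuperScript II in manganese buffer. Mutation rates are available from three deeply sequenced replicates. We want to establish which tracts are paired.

The usual analysis normalizes all bases together, which can mislead if one base reports weakly. That can happen with NAI and TGIRT-III, where a small mutation increase at adenine can mimic pairing. Our libraries were made with 1M7 and manganese-based SuperScript II, under which unpaired adenines normally respond well, so that concern does not apply. We will subtract control rates, normalize all four bases on one scale, and fold with adenine constraints included. Reproducibly low reactivity in an A-rich tract will count as ordinary support for pairing.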